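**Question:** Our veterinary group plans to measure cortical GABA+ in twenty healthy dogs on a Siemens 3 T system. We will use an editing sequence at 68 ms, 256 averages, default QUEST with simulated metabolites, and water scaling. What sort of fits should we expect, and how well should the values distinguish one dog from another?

**Best answer:** You are asking a short list of components to explain a richer mixture. When that happens, the listed ones often take credit for the rest, and the fit stays good. In models of microbial nitrogen conversion, oxygen isotope constants can vary with how heavily the water is labelled, probably because they stand in for unmodelled exchange with that water.

Your list lacks macromolecules and the 3.2 ppm feature prominent in human Siemens spectra. In people, default QUEST seems to smear GABA across both. I would suspect the same in dogs: attractive fits, values that are probably too high, and a less reliable ordering of animals.

A quiet residual therefore won't validate your numbers. Superimpose the fitted GABA on the group-average spectrum and see whether it covers 3.2 ppm. If so, prefer a constrained fit, such as flat-baseline LCModel, despite leftover peaks. Better still, include a macromolecule Gaussian at 3.0 ppm (14 Hz, two protons) with a stiff baseline, and report its total with GABA once you have confirmed that neither has spread sideways.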